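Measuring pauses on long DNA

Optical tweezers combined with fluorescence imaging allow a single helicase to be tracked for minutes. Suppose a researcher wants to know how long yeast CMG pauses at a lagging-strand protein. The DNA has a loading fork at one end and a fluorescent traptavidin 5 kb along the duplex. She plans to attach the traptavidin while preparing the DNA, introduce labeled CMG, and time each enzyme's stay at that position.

The usual practice is to attach the roadblock before the helicase, and its weakness is that the roadblock is then present during loading. On a short fork with standard biotin-dT, one lagging-strand streptavidin-type protein can halve CMG unwinding in this way. An endpoint gel merges loading and translocation into one number, so the loss resembles stalling. Such assays call for loading CMG first.

In the tweezers experiment, the roadblock is 5 kb from the loading site, and each helicase is seen traveling toward it. Every timed encounter therefore involves an enzyme that has already loaded and begun to move. A failure to load yields no trace and cannot be scored as a pause.

The analysis is the ordinary one. Select traces in which CMG reaches a site with visible traptavidin, measure the interval from arrival to departure, and compare it with the time taken to cross an equal stretch of bare DNA. Record separately any enzymes still waiting when imaging ends. The researcher should keep attaching traptavidin during DNA preparation, as planned.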